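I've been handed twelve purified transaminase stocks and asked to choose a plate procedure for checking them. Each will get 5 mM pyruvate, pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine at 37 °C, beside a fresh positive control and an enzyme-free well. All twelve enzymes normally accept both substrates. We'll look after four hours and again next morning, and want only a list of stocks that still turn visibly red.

A negative could ordinarily mean an unsuitable substrate, but these enzymes are known to accept this pair.

I do notice that the colour comes from a solid. Suspended particles spoil the relation between absorbance and amount, and some may be lost when a seal is changed. To get yields from this donor, I'd shake the plate upside down and read the transparent deposit through a film that never came off.

But that distortion matters when colour has to become a number, and nobody wants rates or rankings here. My wells may well turn opaque, and a cloudy red well is still plainly red. Collecting the precipitate wouldn't change the list.

I'll set up 200 µL reactions, seal the plate and shake it upright in the ordinary way. At both inspections I'll compare each well with the controls and record whether it is red.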